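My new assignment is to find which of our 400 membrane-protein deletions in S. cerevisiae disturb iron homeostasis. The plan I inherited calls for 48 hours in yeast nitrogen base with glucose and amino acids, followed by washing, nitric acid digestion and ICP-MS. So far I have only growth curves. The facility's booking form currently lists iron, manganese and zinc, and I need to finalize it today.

Those three could all come back normal in a real uptake mutant, because this medium is nutrient sufficient. Molybdenum may be the only thing that rises, so it has to go on the form. I'm also adding Cu, K, Mg, P and S.

Support for the Mo-only pattern is limited, and uptake mutants sometimes lose Fe or Cu. I'll first confirm that our molybdate gives a measurable signal, then try fet3, ftr1, ctr1 and iron-starved wild type with our timing and washes.

For the full run I want four cultures each, corrected for biomass and plate. With Z = (strain − reference median) / robust SD, I'll take Mo ≥ 3.5, Fe ≤ −3.5 or Cu ≤ −3.5, adjusting for control recovery and false discoveries.

High Mo will mean suspected iron shortage, perhaps secondary to copper, even with normal Fe. Mitochondrial failure is the chief rival, particularly with low K and Mn. Low Mg and P would suggest the vacuolar ATPase. I'll follow up with chelator growth, iron-regulon expression, metal rescue, glycerol growth and medium pH. Normal Mo won't clear a gene.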